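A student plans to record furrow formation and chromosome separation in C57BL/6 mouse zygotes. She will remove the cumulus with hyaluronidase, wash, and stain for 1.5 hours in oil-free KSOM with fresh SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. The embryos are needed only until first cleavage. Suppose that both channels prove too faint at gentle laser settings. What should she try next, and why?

A good answer notices that the cell is being labeled with an extracellular layer still around it. Such layers escape suspicion when they are porous and the label is small, but that argument is no measurement of how well the cell stains. When preparation limits the signal, adding label or illumination increases the burden on a living specimen and leaves the limitation in place.

Hyaluronidase clears the cumulus but leaves the zona pellucida. If the student overlooks this, she may raise the dose or laser power until division is perturbed, or wrongly abandon the dyes as unsuitable.

She should first try removing the zona, which is reported to strengthen labeling of mouse zygotes greatly. Full credit requires noting that this is a qualitative finding from one laboratory, and that the benefit could come from either zona loss or the acid treatment.

She should place a few zygotes in acid Tyrode's, watch continuously, and retrieve them the moment the zona dissolves. After several gentle KSOM washes, she should stain exactly as before. Intact siblings imaged at the same unsaturated settings should reveal any gain. She must then choose her exposure afresh on the zona-free zygotes, since anything she turned up for intact ones may now saturate.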